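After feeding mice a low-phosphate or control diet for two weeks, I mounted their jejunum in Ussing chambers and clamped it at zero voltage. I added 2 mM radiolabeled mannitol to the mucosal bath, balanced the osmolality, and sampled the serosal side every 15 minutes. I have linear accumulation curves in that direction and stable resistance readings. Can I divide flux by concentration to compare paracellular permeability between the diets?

Yes, you can. Absorptive flux misleads when a carrier also takes the probe through the cells. That matters for low millimolar phosphate, where even a saturated, sparse transporter can contribute heavily and you need the reversed gradient to isolate diffusion. Your probe is mannitol, which has no appreciable carrier-mediated absorption in jejunum. Any phosphate transporters induced by the diet will not carry it, so one direction is enough.

Take the slope of cumulative serosal amount against time, correcting for the samples you withdrew, and divide by exposed area to get J. Then calculate P = J/C. With J in nmol per cm² per second and C equal to 2,000 nmol/cm³, P comes out in cm/s.

Make the ordinary checks that the donor concentration stayed nearly constant, the receiver concentration stayed far below it, and the tissue edges were intact. Average replicate pieces within each mouse, compare the diets with the animal as the unit, and report the result as paracellular permeability to mannitol.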